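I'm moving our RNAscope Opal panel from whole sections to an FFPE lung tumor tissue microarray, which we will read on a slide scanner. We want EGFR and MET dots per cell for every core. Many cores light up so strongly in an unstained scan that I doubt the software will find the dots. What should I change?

Photobleach the array after hybridization and AMP1–3, before any HRP reagent or Opal. The finished amplification trees survive well enough for counting, while bleaching before hybridization impairs staining and bleaching last risks the dyes. Use fresh 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS for 30 minutes on a white lightbox. Rinse thoroughly with sterile deionized water, then wash buffer, and develop normally. Evidence is limited, so first compare background and PPIB and dapB counts on spare sections with and without bleaching. If PPIB drops, cut the time.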